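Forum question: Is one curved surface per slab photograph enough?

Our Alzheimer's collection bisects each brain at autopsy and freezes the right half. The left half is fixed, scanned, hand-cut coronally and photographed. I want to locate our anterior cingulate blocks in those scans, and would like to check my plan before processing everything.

Best answer: Most people would start with one gently curved surface per face, and that is right for your material.

That model struggles when two joined hemispheres move relative to each other between scanning and cutting, leaving different MRI depths on either side of the fissure. Such cases call for two masked fits and a blend. You scanned and sliced an isolated left hemisphere, so there is no second side to slip against.

Mask the specimen in 3D and bring the grayscale photograph down to MRI resolution. Using modality independent neighborhood descriptors as your matching measure, search rigid poses across about 20 mm of depth and 30° around each axis. Follow with a 3D affine fit and an in-plane warp on about 32 control points. Then adjust in-plane and depth displacements jointly, leaving around 7 mm of room in depth, since a lone hemisphere can still bend.

Overlay the gray-white boundary at each stage. A different folding pattern suggests the wrong depth. Confirm accuracy with independent landmarks near the cingulate.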